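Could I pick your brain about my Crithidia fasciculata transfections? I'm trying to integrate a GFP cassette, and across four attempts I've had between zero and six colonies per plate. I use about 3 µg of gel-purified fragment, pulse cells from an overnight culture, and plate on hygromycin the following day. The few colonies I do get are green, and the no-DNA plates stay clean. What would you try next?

I'd first try more DNA and cells that are definitely in log phase. Green colonies and clean controls suggest that the cassette and selection work, so you're probably just getting too few integrants.

- Crithidia grows fast enough to overshoot overnight. Dilute it so that you harvest at roughly 5 to 10 million cells/ml, and use about 50 million per pulse.
- Increase the fragment to 10 µg. Gel extraction can leave salt and UV damage, so try ethanol precipitating the digest instead, then check colonies by junction PCR because uncut plasmid can persist as an episome.
- Delivery may be weak. If you have a Nucleofector, try program X-001 with Tb-BSF buffer.
- Plating may be losing transformants. Use fresh, moist plates and the lowest hygromycin concentration that reliably kills the parental cells.

To tell these apart in one round, transfect a circular hygromycin resistance episome in parallel, and split each recovery between plates and liquid selection in 96-well trays. Many episomal colonies but few integrants points to the fragment or recombination, while few of either points to the cells or pulse. Growth mainly in liquid implicates plating.

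If integration stays poor, lengthen the homology arms to 500 to 1,000 bp or cut the target with Cas9. If you only need one GFP line, though, a PCR-verified colony you already have may be enough.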